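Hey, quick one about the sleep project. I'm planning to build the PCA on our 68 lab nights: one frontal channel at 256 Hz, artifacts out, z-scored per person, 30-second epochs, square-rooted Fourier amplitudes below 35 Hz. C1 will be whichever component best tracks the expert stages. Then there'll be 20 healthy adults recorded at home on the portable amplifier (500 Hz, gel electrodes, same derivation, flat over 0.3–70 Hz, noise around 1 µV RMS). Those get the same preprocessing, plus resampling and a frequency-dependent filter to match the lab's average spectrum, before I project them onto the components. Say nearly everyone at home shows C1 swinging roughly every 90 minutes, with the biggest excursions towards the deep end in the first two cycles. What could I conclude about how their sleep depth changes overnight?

My first thought is whether the processing could manufacture that pattern. The matching filter is built to make the home spectra resemble the lab's, so agreement in average spectrum tells me nothing. But provided it stays fixed through the night, it only multiplies each frequency by a constant. It could reweight C1 somewhat, but it cannot create a 90-minute rhythm or put the largest swings early. Z-scoring over the whole night likewise preserves the time course, and the components are fixed before they meet the home data.

Next I wonder whether something at home could imitate slow waves. Sweat and eye movements both put low frequencies into a frontal channel, and gel contact can deteriorate towards morning. To explain this result, though, artifacts would have to survive cleaning and reproduce both the period and the early emphasis in nearly everyone. Contact drift wouldn't cycle, and REM eye movements would tend to give false deep readings late in the night. The amplifier covers the relevant band, and 1 µV of noise is tiny beside slow waves of 75 µV or more. I'd glance at the raw traces under a few peaks, but I expect real slow waves.

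That leaves what the scale means. Assuming C1 tracks the lab stages well, with its sign fixed there, it should mainly measure slow-wave dominance. REM, N1 and quiet wake can overlap at the shallow end, which limits stage labelling without undermining the cycles.

So I'd conclude that these adults' sleep deepens and lightens roughly every 90 minutes, with the deepest sleep in the first two cycles. That is the expected pattern of NREM–REM cycling as sleep pressure dissipates. I'd report it as relative EEG sleep depth within each person, since the normalisation doesn't support absolute comparisons between people or between home and lab.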